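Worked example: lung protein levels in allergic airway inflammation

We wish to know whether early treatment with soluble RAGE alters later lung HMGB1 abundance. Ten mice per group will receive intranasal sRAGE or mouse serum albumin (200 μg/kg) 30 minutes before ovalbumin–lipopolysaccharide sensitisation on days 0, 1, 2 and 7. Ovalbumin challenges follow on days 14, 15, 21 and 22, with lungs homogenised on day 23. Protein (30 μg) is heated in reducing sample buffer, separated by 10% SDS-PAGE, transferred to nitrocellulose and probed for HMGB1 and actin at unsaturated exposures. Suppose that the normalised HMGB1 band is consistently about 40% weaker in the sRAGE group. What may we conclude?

Let's start with what stands between the lung and the band. We gave a protein that binds HMGB1, so could it be covering the antibody's epitope? To explain our result, it would have to hide about 40% of the HMGB1 on the membrane. But the last dose, roughly 4 μg per mouse, was given sixteen days before harvest, so little should remain. We then heat the sample in SDS and reducing agent, which breaks up such complexes, and separate the proteins by size. We can dismiss masking.

Next, we should ask whether we are comparing the same mixture of cells. Inflamed lungs gain leukocytes and plasma protein, and sRAGE may reduce that influx. Actin normalisation largely handles dilution by plasma, but cell types differ in their ratio of HMGB1 to actin. Composition could therefore contribute, although explaining the whole fall would take a large influx of cells with a very different ratio. Even then, the tissue would really contain less HMGB1 relative to actin, so this affects our explanation of the difference without undoing it.

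Finally, we should remember that a homogenate pools nuclear, cytoplasmic and extracellular HMGB1, and most of it is normally inside cells. Our band therefore says little about how much was released to act as an alarm signal. For that we would examine lavage fluid and stain sections.

With matched albumin controls and unsaturated exposures, we may conclude that sRAGE given during sensitisation lowers total lung HMGB1 on day 23 by about 40%, relative to actin. That fits a lasting effect on the allergic response, though the blot does not tell us whether lower HMGB1 is a cause or a consequence of any reduction in inflammation. Without unsensitised mice, we also cannot say whether the level has returned to normal.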